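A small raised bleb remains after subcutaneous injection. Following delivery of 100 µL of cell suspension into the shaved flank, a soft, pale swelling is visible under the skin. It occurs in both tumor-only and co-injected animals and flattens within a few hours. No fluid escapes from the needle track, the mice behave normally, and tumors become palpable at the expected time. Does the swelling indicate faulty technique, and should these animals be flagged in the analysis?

No. A soft, pale bleb is the expected result of placing 100 µL under the skin, and it flattens as the fluid is absorbed. With no leakage, normal behavior and tumors appearing on schedule in both groups, there is no reason to flag or exclude these animals.

The events worth recording at future injections are different:

- Fluid escaping from the needle track means that part of the dose was lost.
- A tense, sharply outlined wheal that forms against strong resistance suggests intradermal delivery, which can give superficial tumors that ulcerate early.
- No bleb at all, followed by a deep or fixed tumor, suggests delivery into muscle.
- Swelling that grows, reddens or persists for days warrants a veterinary check.

Keep the current technique, with the same volume and site in every group. Pausing for a few seconds before withdrawing the needle helps prevent backflow, and leaving the bleb unpressed keeps the cells together so that they form a single, easily measured tumor. Set any exclusion criteria before the study begins and apply them blind to group.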